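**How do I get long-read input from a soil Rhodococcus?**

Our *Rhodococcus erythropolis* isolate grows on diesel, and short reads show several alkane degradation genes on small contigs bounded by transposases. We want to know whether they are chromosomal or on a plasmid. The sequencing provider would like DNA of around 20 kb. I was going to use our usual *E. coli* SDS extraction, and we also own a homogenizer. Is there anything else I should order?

**Accepted answer:** Order Zymolyase 100T for a pilot. *Rhodococcus* has a tough, mycolic acid-containing envelope, as does its relative *Corynebacterium glutamicum*. For that species, both your options are poor: detergent extraction can fail outright, and physical disruption tends to produce pieces of 2–8 kb. Zymolyase combined with three detergents and DTT can instead free DNA of roughly 20 kb.

The catalogue will tell you that it digests yeast β-1,3-glucan, which these bacterial walls lack. What matters is that the powder is a mixture that includes protease. That activity may help the detergents get through, so don't buy purified glucanase instead.

Here is the procedure to try:

1. Grow two 25 ml LB cultures to saturation, and centrifuge at 4,000 × g for 5 minutes.
2. Give each pellet 2 ml of buffer made with NaCl (250 mM), EDTA (2 mM), DTT (5 mM), SDS (2% w/v), Triton X-100 (2% v/v), Tween-80 (2% v/v) and RNase A (1 mg/ml).
3. Put 0.3 mg of the enzyme, or 30 units, into one suspension only. Keep the SDS, however harsh it looks.
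4. Warm both to 50°C for half an hour, which is intended to promote protease action.
5. Continue at 37°C for three hours, tipping the tubes occasionally. Successful lysates should turn syrupy.
6. Clean up with phenol:chloroform:isoamyl alcohol and bring the DNA down with isopropanol. Mix only by inversion and transfer with wide-bore tips.
7. Compare the tubes by fluorometer and pulsed-field gel.

Go ahead if you have enough DNA near 20 kb, although the reads may be shorter. Material smeared below 10 kb points to rough handling or nucleases. A runny lysate with hardly any DNA means that the cells probably stayed closed.

That could happen here, because transfer to *Rhodococcus* is not established. The mechanism is also unconfirmed, and I can't say whether this beats lysozyme.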